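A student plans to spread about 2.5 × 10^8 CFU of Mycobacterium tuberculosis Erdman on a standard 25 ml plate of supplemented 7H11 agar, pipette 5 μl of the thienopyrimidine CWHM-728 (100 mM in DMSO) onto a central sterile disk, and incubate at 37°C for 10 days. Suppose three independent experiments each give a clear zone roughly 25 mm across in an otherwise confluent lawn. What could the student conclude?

The first thing I would weigh is the solvent, since neat DMSO can inhibit mycobacteria. However, 5 µl in a 25 ml plate is only 0.02% once dispersed. Even confined to the agar beneath a 25 mm zone, roughly 2 ml, it would average about 0.25%, whereas inhibition takes sustained concentrations of a few percent. The high concentration beside the disk dissipates within hours, and these bacteria divide only about once a day. DMSO might affect cells at the rim of the disk, but it could not plausibly clear them 12 mm from the centre. A DMSO-only disk is an easy way to document that, and I would expect no zone around it.

You might also wonder whether ten days is long enough, given that single colonies take about three weeks. With 2.5 × 10^8 CFU on the plate, far fewer doublings are needed to make a visible lawn, and the confluent growth outside the zone shows that the incubation was sufficient.

The compound, meanwhile, is present in a meaningful amount. The disk carries 500 nmol, equivalent to 20 µM across the whole plate, with higher concentrations near the centre as it diffuses. That is a reasonable exposure for an active small molecule to produce a zone of this size.

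Your student could conclude that CWHM-728 reproducibly inhibits growth of M. tuberculosis Erdman on 7H11 under these conditions. The diameter does not give an MIC or rank its potency against other drugs, because it also depends on loading, solubility, diffusion and binding to the medium. Nor does a clear zone distinguish killing from growth arrest, or identify a target. A dilution MIC followed by viable counts over time would be the sensible next steps.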